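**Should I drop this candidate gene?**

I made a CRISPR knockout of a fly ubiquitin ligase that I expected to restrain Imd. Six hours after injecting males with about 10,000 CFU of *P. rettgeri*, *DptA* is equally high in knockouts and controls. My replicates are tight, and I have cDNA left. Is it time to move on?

**Best answer:** Run *Attacin D* on that cDNA first. Under your conditions, Diptericins can completely miss a lost Imd inhibitor, while *AttD* depends on Imd alone and can rise further. Report 2^(−ΔΔCt) against infected wild type, with unchallenged controls.

Don't substitute *Defensin*. With this bacterium it also takes Toll input, which can mask repressors of Relish-only transcription. Such dependence shifts with the stimulus, even for *AttD*.

Experience varies between labs, so check that your readout rises above wild type in a *pirk* mutant before believing a negative.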